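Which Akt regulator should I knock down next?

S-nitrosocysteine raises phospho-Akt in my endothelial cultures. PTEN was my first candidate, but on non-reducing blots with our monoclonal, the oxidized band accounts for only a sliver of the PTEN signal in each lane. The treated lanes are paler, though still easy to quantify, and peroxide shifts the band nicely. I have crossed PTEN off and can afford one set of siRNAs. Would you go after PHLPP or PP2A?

Keep PTEN on your list. Those pale lanes may contain oxidized PTEN that your antibody misses, which makes the oxidized fraction read low regardless of the peroxide result. Before ordering, treat portions of each lysate with vehicle, 20 mM ascorbate or 20 mM DTT (30 minutes, 25°C, dark), quench with maleimide and reblot. Calculate percent loss as 100 × (1 − R_treated/R_untreated), where R is the vehicle portion's reduced band divided by total-protein stain. Loss reversed by DTT but not ascorbate supports disulfide oxidation. Evidence across antibodies is thin, so let this check decide.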